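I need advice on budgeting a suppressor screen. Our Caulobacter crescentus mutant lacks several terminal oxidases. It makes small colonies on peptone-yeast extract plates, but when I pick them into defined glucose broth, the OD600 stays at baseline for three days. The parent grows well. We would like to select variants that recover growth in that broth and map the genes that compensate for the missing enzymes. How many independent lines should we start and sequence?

Every inoculum came from a rich plate straight into defined liquid, so you may have nothing to suppress. A respiratory mutant can fail that transfer yet grow well after passage on the broth's solid equivalent. The evidence comes from one Bordetella background, so check it in yours.

Restreak mutant and parent once on your glucose medium set with 1.5% agar. Inoculate broth at equal density from both plate types. If the mutant grows only from defined agar, culture history is the likely explanation. Budget for the screen only if both routes fail.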